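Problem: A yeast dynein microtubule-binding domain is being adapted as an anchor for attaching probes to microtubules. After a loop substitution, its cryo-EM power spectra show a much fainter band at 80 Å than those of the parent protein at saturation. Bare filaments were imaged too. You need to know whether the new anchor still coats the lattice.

Possible cause: The anchor may be attached but swiveling. Both movement and vacancies dim that band.

Remedy: Build real-space averages from unselected segments, average them lengthwise and equalize their tubulin density. Sum the signal across a wide zone beyond the wall. Subtract the bare value, then divide by the parent's similarly corrected value. A ratio near one indicates a complete but disordered coat.

Verification: This ratio is largely untested and can overlook very mobile protein. Before abandoning the anchor, check binding by co-sedimentation in the same buffer, with a microtubule-free control.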